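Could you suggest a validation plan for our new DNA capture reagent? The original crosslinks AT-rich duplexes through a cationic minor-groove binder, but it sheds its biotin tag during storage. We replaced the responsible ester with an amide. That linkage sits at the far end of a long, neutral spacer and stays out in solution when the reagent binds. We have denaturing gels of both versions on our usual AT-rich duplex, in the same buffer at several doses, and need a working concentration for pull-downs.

Your usual duplex is the right substrate for choosing the dose.

Stabilizing a reagent calls for more caution when the change removes a group that recognizes DNA. Such a group may both support binding at the usual site and exclude other sites, so losing it can reverse the sequence preference. Your altered linkage does not contact DNA, and the cationic binder and overall charge are unchanged. There is no reason here to expect a reversal or to build a full sequence panel.

For each lane, subtract background and divide the crosslinked intensity by the sum of the crosslinked and uncrosslinked intensities. Plot this fraction against concentration for both versions, checking that the detector was not saturated. Choose the lowest concentration of the new reagent that gives enough crosslinked material for your application.

Then run a pilot streptavidin pull-down alongside a control without reagent. Repeat it with a stored aliquot to confirm that the tag now stays attached. If recovery holds up, go ahead with your normal protocol.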